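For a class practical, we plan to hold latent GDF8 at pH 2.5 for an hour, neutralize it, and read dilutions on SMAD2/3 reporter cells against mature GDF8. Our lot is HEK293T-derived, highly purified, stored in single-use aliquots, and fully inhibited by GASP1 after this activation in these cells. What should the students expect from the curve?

Whenever a detector recognizes several things, ask whether its whole signal belongs to your target, because other contributors push the estimate upward. The DNase I stain for unpolymerized actin, for instance, also lights up mitochondria and filament ends.

Your reporter responds to TGFβ and activins too, and partly purified HEK293T medium can signal after acid without expressed GDF8, possibly through latent TGFβ. But that error requires activity that survives selective blockade of the ligand. GASP1 provides such a blockade, and it abolishes the activity of your highly purified lot under these very conditions.

Students should see little response before activation and a dose-dependent rise afterward, which they can attribute to GDF8. Have them read non-saturating points straight from the curve, correct for dilution, and report mature GDF8 equivalents.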